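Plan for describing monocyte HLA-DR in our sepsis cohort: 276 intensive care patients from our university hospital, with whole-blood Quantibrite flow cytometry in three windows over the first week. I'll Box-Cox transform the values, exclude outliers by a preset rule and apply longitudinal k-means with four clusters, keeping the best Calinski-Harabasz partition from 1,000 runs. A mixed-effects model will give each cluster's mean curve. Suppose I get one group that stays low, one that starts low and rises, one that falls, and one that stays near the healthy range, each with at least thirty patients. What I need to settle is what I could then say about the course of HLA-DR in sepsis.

My first thought is that k-means will return four groups whatever the data look like, and 1,000 starts only improve the partition of this dataset. Could the shapes therefore be noise? Roughly, healthy monocytes carry upwards of 15,000 antibodies per cell, while strongly suppressed ones carry around 5,000 or fewer. I would expect assay variation of about 10–20 percent, against two- to threefold differences for substantial recovery or decline. With at least thirty patients per group, changes that large are unlikely to come from measurement error or a few odd patients. Small slopes would deserve less trust, since clustering and curve fitting use the same values.

Next I compare the sampling with the biology. Classical monocytes circulate for about a day, and HLA-DR recovery takes days to weeks. Three windows in a week should capture the broad direction, although they could miss a brief nadir, and staying low means only staying low through that week.

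The thing that can run out is follow-up. If perhaps a fifth to a third of patients die or leave before the last window, the late curves will lean on those remaining. That could alter group proportions and endpoints, but would hardly create large opposing changes within patients who were measured repeatedly. I would report deaths, discharges and sample counts by cluster.

I think the plan supports the description you want. You could say that first-week HLA-DR in your cohort follows varied courses, usefully summarised as persistently low, recovering, declining and near-normal, and give each group's size and back-transformed curve. I would expect similar broad shapes in comparable cohorts, with different boundaries and proportions. Because four was chosen beforehand, these groups may be regions of a continuum, so claiming exactly four biological subtypes, or prognostic value, would need separate evidence.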